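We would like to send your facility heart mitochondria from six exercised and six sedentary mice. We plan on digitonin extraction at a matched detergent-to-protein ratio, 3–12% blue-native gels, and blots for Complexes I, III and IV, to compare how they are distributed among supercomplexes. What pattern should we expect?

Your measurement depends on partners staying together during separation, and any that part on the way will be scored as naturally separate. That requires a contact sensitive to the conditions used. ATP synthase has one, since Coomassie can dislodge F1 from Fo, and we measure its assembly on high-resolution clear-native gels. Your targets, though, are respiratory supercomplexes in digitonin, for which blue-native PAGE is well suited.

We will run the samples as requested. Expect much of Complex I in large bands shared with Complex III, some also containing IV. Lower down, you should see Complex III dimers and plenty of free Complex IV. Compare the groups by each antibody's share of signal in supercomplexes.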